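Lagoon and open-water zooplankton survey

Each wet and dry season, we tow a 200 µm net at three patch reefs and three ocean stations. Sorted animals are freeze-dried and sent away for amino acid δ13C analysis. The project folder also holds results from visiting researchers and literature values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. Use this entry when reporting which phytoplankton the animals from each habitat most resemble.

1. Order Ile, Leu, Lys, Phe, Thr and Val, and check visitors' files for Ile. Losing Lys leaves the four groups separable. Losing Ile merges diatoms with prasinophytes, which may be the main difference between our habitats.

2. Subtract each sample's panel mean from its values, using one identical panel for algae and animals. This removes baseline offsets. Afterwards drop one column, because the values sum to zero.

3. Train linear discriminant models on the cultures with both the complete and the available panel, centring afresh. Merely keeping shared columns does not preserve published performance.

4. Record cross-validated errors for each pair of groups. An overall score can hide a failed pair, and our Ile rule derives from a single library.

5. If the pair overlaps, obtain Ile or write "diatoms or prasinophytes". When that distinction is the question, compare individual centred amino acids between habitats, as forced labels would mislead.

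6. Flag animals far from every cluster and never report labels as diet shares. The model assigns everything, although it contains no cyanobacteria.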